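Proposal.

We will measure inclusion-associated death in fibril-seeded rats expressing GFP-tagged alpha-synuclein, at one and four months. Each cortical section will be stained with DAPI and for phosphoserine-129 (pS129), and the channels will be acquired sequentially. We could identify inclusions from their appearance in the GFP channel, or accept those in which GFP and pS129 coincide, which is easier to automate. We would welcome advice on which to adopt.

Review. Bleed-through is the customary objection to multicolour counting, but sequential acquisition of these well-separated channels should deal with it.

I am more concerned that the second option adds an entry requirement that could depend on a cell's condition. Stressed cells often lose identifying molecules, and then vanish from the very count meant to describe them. Neutrophils do this during isolation, shedding an enzyme that certain blood analysers rely on, so that some are mistaken for monocytes.

The vulnerable signal here is pS129. In A53T synuclein-GFP mice, it is absent from a small proportion of inclusions, frequently those next to pyknotic nuclei. This is unexplained, and I can only suspect that rats behave alike. If they do, the stricter rule will make inclusions seem less harmful than they are.

Please take the first option. Calibrate size and brightness on unseeded transgenic rats, call inclusions blind to pS129, and score that stain and pyknosis afterwards. Comparing pyknosis between positive and negative inclusions should show whether the bias exists. Verify the negatives with an amyloid dye on separate sections. Finally, add GFAP and NeuN and report by cell type, since in mice astrocytes can hold most late inclusions and survive far longer than affected neurons.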